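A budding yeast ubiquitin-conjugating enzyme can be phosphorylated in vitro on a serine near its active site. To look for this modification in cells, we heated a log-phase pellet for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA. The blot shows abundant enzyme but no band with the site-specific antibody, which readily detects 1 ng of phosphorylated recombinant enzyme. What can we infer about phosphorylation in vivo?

Follow the signal from cell to membrane. Let N be the amount of enzyme loaded, f the fraction phosphorylated in vivo, and r the fraction of that phospho-epitope still detectable after preparation. With antibody response factors a and b, the bands in the linear range are P = aNfr and T = bN, so P/T = (a/b)fr.

A blank therefore means that either f or r is small. The total band contains neither term, and the recombinant standard skipped extraction, so neither control tests r. Yet heating cells in SDS can bring r close to zero despite inhibitors.

To isolate r, hold f constant by freezing two pellets from one culture. Extract one as before. Break the other with glass beads in cold Triton buffer containing fluoride, EDTA and protease inhibitors, and add loading buffer without heating. Blot 50 µg of each together. Then:

(P/T)hot ÷ (P/T)beads = r(hot) ÷ r(beads).

A quotient near zero shows that preparation caused the blank, although it gives neither occupancy nor mechanism. Two blanks leave f unresolved. Evidence for such losses is narrow, so test your own site before enriching.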